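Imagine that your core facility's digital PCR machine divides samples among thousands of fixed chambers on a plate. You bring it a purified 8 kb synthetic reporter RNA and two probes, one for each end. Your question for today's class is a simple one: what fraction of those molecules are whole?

Begin with a nearly intact control of matching length, and see whether your Poisson-corrected answer agrees with electrophoresis. In droplets, both one-step and two-step methods can make whole RNA appear broken, with different labs getting different results. Chambers likewise depend on both ends being detected together, so test yours.

Try one-step first, because long cDNA made beforehand with hexamers or oligo(dT) loses linkage. Reserve single gene-specific priming with SuperScript IV for overlapping cellular transcripts up to roughly 3 kb. If the control reads low, recheck it, then change workflow. Use the one that passes.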